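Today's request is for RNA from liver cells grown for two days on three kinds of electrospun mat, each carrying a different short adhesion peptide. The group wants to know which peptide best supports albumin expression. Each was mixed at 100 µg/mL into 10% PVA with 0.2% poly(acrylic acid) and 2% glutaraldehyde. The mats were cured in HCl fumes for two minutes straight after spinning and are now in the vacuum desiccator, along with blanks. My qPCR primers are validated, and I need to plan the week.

Ordinarily I would rinse off the acid in buffer and seed, but that would let the peptides wash out of the cured fibers. I would effectively be comparing three sets of plain PVA, and the RNA would come from clumped cells with little peptide beneath them. Neither heavier loading nor an acid bath prevents this. The mats have to meet strong base before any other liquid.

My order of work is therefore as follows.

1. I confirm that each peptide tolerates alkali. Any that does not needs coating or coupling after washing.
2. Wearing gloves and goggles, I put the dry mats straight into 1 M NaOH for 12 hours at room temperature. Blanks get the same, because base alone can change adhesion.
3. I change them through medium until the pH holds at the fresh value.
4. I mount them, apply UV for 12 hours, and condition them in DMEM for 6 hours at 37 °C.
5. I seed eight-well plates with 30,000 to 100,000 cells in 500 µL per well.

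Before spending qPCR reagents, I want proof of retention. I will spin fluorescent peptide into spare mats, soak them in water or NaOH for 24 hours, and read both mats and liquids. That requires pH-matched standards and a dye-only alkali control. The treated mats should then release little during another day in water.

I will also shake spare wells at 50 rpm for 10 minutes, a few hours after seeding, and count attached and floating cells. A concentration series will guide loading. Free peptide at 100 µg/mL should reduce attachment, while a scrambled version should not. By harvest I should see layers.

These conditions are not a proven optimum, and I cannot claim covalent attachment. If the group later wants cultures lasting weeks, I must measure retention over that period.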